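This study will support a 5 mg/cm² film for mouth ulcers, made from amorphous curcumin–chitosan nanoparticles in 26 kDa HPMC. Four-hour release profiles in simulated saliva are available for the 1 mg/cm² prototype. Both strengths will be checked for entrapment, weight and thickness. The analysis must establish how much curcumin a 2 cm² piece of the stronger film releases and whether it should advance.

Release will be measured at 5 mg/cm² beside the prototype and compared in milligrams and percent. The prototype's released mass will not serve as a minimum, because release from this formulation collapses at the target loading. Released mass can fall by more than half, and the physical checks miss it. A film of 15% w/v hydroxypropyl starch, which restores release of these particles, will be tested alongside. Propylene glycol, polyvinyl alcohol and alginate will be omitted because they do not rescue it. Only a film with adequate measured release at 5 mg/cm² will advance.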